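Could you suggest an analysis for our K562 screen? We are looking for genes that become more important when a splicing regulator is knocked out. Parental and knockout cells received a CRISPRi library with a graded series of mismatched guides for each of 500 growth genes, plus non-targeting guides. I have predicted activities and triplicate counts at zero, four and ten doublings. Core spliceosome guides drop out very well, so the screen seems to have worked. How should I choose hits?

The standard choice is to rank genes by the area between their two fitness curves, but that could lose your spliceosome genes. If modest repression already devastates parental cells, knockout cells have room to do worse only with the weakest guides. A gap occupying a tenth of the activity range shrinks tenfold on averaging. Give that end its own test.

Start with log2 fold changes at ten doublings, centered on non-targeting guides, and put activity s on a 0 to 1 scale. Fit f(s) = B/(1 + exp(−H(s − M))) per gene and line, where B is the plateau, H the steepness and M the midpoint. Let M go negative and don't anchor f(0) at zero, since supposedly inactive guides can repress. Keep genes that look uniformly depleted.

Next, calculate two numbers for all 500 genes: the mean of f_knockout(s) − f_parental(s), and f_knockout(0) − f_parental(0). Substitute the weakest shared activity if nothing lies near zero. Negative values mean increased dependence in the knockout.

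Get 95% intervals from posterior draws or a paired bootstrap that includes replicate variation. Accept a candidate if either excludes zero, adjusting over all 1,000 tests for false discovery control. Then report the union, noting direction and score. This matters most, because filtering by area afterward would discard the very genes you recovered.

Plot both measures line against line. Judge hits against any overall drift from the diagonal, though removing it may erase an effect common to sensitive genes.

Before trusting an intercept, confirm that several weak guides agree and remain detectable. If even these saturate in both lines, turn to four doublings or leave the gene unresolved.

Evidence on how many real hits this adds is thin, so retest your favorites individually against a non-targeting control. A weak guide should distinguish the lines, while a strong one should harm both.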